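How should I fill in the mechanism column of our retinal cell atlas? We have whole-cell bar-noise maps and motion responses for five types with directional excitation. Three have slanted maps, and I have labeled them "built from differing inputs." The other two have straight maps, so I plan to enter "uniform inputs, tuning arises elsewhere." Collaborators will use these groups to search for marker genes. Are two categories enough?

Those straight maps are sums over many inputs, so they cannot establish uniformity. Equally fast inputs differing in field size, orientation or surround could produce comparable tuning without any slant, at least in models. Enter "unresolved" before anyone searches for genes. Then image separate release sites under bar noise at multiple angles, fit their spatial and temporal profiles, and look for trends along the preferred axis. Assign a mechanism when the summed fits predict independent motion data and removing that trend reduces selectivity.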